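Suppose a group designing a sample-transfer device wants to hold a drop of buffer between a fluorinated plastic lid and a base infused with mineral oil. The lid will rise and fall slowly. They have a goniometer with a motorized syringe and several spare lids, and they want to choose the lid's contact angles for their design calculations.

Measure the lid's angles in the working bridge with oil present, following angle and contact radius separately at both ends.

**1. Why not assume dry angles or a lubricated lid?**

In slow glycerol–water bridges, silicone oil crosses to silanized glass, widens its angle range and removes its plateaus. The infused end does most of the sliding. Both assumptions underestimate that range. Buffer, plastic and mineral oil may differ, so they need checking.

**2. How can the goniometer screen this pair?**

Slowly grow and shrink a drop on a lid until its edge advances and recedes. Repeat after a little oil reaches it. Use several spots, alongside oil-free controls cycled equally long. Widening beyond control drift and scatter means the dry angles must go, but does not reveal the cause.

**3. What if the range narrows or stays unchanged?**

The bridge may deliver a different amount of oil, so measure it before calling the lid slippery or dry. Doing so captures any unequal response, though its predictions have not been checked against dry-angle ones. Design with the bridge values.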